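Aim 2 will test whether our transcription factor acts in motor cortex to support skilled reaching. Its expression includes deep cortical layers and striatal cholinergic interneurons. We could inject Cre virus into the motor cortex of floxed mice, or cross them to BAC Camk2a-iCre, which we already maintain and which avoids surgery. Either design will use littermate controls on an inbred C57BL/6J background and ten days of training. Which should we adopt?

Review: Strain differences often trouble behavioral comparisons, but inbred littermates remove that objection.

The designs differ in what confines the deletion: physical delivery in one, and a promoter's assumed selectivity in the other. An inherited recombinase has all of development in which to act, and every episode of expression leaves a lasting mark. Unintended targets can go unrecognised for years when they are greatly outnumbered.

With the cross, the vulnerable bystanders are cholinergic interneurons, which express this factor and belong to the same motor circuit. Poor reaching would be read as a cortical requirement even if its origin were striatal.

I recommend the injection. The BAC iCre line does not stop at projection neurons, and recombines in some 80% of striatal cholinergic interneurons. Where they are the main striatal source of an efficiently deleted gene's product, positive nuclei fall by 80–90% without any need for cell death. Choose a vector with minimal retrograde or transsynaptic spread, and give controls a matching vector without Cre. Then verify cortical deletion, and co-stain the underlying striatum for the factor and choline acetyltransferase. The fraction of interneurons retaining the factor should match controls before a deficit is attributed to cortex.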